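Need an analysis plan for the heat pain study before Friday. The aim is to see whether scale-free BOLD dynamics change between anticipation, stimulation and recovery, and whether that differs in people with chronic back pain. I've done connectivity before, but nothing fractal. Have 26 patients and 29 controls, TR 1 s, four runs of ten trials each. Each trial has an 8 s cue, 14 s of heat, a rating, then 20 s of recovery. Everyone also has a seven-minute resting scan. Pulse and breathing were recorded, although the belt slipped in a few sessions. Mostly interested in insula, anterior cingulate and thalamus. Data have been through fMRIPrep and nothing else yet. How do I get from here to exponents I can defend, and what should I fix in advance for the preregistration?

Your phases are too short to fit individually, so join segments across trials and preregister comparisons between identically cut series. Splicing tends to raise task exponents towards resting values, so a difference from intact runs could be pure processing. Spliced exponents index short-scale structure, so reserve scale-free claims for whole runs.

1. Fix atlas masks for bilateral insula, anterior cingulate and thalamus, and extract mean signals from unsmoothed data.
2. In one regression, remove linear drift, six motion parameters and their derivatives, white matter and CSF. Skip low-pass filtering and fMRIPrep's cosine regressors, which remove slow fluctuations.
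3. Use cardiac RETROICOR and heart rate regressors for everyone. Add respiration in a sensitivity analysis of sessions with good belt traces, because pain changes breathing.
4. Exclude runs with mean framewise displacement above 0.3 mm or over 10% of volumes above 0.5 mm. Require rest and two pain runs, and don't censor volumes.
5. Join the first 8 s of each phase in trial order, giving up to 320 points per phase. Cut rest into 8 s pieces and shuffle them, matching total length.
6. Run detrended fluctuation analysis with quadratic detrending. With group labels hidden, fix one range of small windows where the log-log plots are straight in every condition. Retain exponents above 1.
7. Fit a mixed model per region with group, condition (three phases and segmented rest), their interaction, age, sex and motion, plus a participant intercept. Make the interaction primary, with Holm correction across the three regions. Your sample has 80% power only for effects around d = 0.8, before correction.
8. As a secondary analysis, compare intact pain runs and rest at equal length (at most 420 volumes), using linear detrending and about 12 log-spaced windows from 10 to 100 s. First remove cue, heat and rating responses with a flexible basis, since trial structure bends the plot.
9. Test group by phase amplitudes in a conventional GLM. Haemodynamic lag mixes neighbouring phases in both amplitudes and exponents, especially without jitter.
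10. Prespecify checks using a wavelet estimator, with and without task regression, and adjustment for medication and pain ratings.

Before Friday, add simulated trial responses to a few resting scans and run the pipeline to see what phase differences timing alone creates. Also compare spliced and intact pain runs over identical windows, since the rise may not hold in strongly engaged regions like yours.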